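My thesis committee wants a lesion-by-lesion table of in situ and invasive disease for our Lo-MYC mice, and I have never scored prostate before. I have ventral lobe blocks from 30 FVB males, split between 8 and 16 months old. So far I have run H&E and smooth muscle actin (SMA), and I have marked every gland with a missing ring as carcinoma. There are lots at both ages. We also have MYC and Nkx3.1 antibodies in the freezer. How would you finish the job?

Relabel your marked glands as suspected invasion, and order a keratin 5 or p63 antibody. In this model, cribriform glands commonly lose nearly the entire ring before they invade, while holding on to some basal cells. Many of your carcinomas may be this precursor, especially at eight months, since microinvasion usually appears at about twelve.

Begin by cutting consecutive sections for H&E, SMA and the basal marker. Trust a negative result only where benign glands stain well. Find the bare borders on the SMA slide, then examine the same borders at high power for flat basal cells. Sort the lesions as follows.

- Enter prostatic intraepithelial neoplasia (PIN) if the atypical cells are columnar and polarized, the lumen is open, and the basal layer is largely present.
- Enter cribriform PIN if disordered layers span the lumen, some basal cells survive, and nothing enters the stroma, however little SMA remains.
- Enter apparent microinvasion if little nests or buds push into stroma where SMA is gone, and note whether they carry basal cells.
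- Enter unequivocal carcinoma only if glands infiltrate stroma or fat and basal cells are entirely missing. Check a deeper cut, because a few are easily missed.

Keep those last two entries apart in your table. When hunting for buds, concentrate on cribriform edges and do not dismiss modest nuclei. Early invasion looks quieter than PIN, and severe atypia comes back in bigger tumors. Lymphocytes nearby are a clue but not proof.

Your freezer antibodies will not settle the calls. MYC can weaken and Nkx3.1 can return in cribriform and early invasive lesions, although findings on Nkx3.1 are inconsistent.

These descriptive criteria have no established error rate. Read a handful of cases without and then with basal staining to see how often you overcall, and write down your rules before tackling all 30. If carcinoma still seems common at eight months, recheck the staining.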